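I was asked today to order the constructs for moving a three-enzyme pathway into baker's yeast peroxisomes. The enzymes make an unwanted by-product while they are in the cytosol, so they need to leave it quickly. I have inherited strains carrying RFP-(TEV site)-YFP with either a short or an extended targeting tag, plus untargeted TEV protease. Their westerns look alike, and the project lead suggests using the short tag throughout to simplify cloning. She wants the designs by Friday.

The whole order rests on whether matching westerns mean matching import. That requires the reporter to be safe once inside. But peroxisomes take in folded proteins with their partners, so TEV could hitch a ride on the reporter and finish cutting there. Nobody has handed me direct proof of that route, but I could be overlooking something like a tenfold gap in import before cleavage. Neither a lysis control nor an import-deficient strain would rule it out.

What I really need is the whereabouts of the RFP. If it loses its tag first, it stays in the cytosol. If it gets in first, it stays in the peroxisome, cut or not.

I will keep reporter expression fixed and vary protease about a hundredfold, adding a strain with none. On the confocal, I should see YFP spots everywhere and RFP spots without protease. Those only tell me that targeting works. For speed, I will compare the tags at one protease level where I can measure red signal both in the spots and around them.

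I will draw masks from YFP, subtract background, and divide mean peroxisomal RFP by mean cytosolic RFP to get B. The share imported before cutting is f = Bv/(Bv + 1 − v), with v = 0.0085 as the literature value for the peroxisomal share of cell volume. The higher f wins. It will be rough, since these organelles are barely resolved and their volume shifts with growth conditions.

For independent confirmation, I will put each tag on VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against matched pex5Δ strains at several expression levels. VioE's substrate crosses the membrane poorly, so less pigment means better sequestration.

Finally, I will try the winner on our three enzymes, because the residues before the signal matter, with basic ones generally helping. The full order can wait for the images.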